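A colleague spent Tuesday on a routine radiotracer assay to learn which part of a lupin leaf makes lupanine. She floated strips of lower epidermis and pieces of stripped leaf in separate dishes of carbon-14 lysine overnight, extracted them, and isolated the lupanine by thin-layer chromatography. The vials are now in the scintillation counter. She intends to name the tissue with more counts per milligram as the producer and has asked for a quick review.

Low counts would not rule out the epidermis. Floating lupin peels can lose almost all their alkaloids within hours, so a producer may look idle. Repeat the assay by feeding whole detached leaves through the petiole, peeling and freezing only at harvest. Sample several times over 24 hours and see which tissue leads in both lupanine counts per milligram and specific activity. Count the lysine too, since better delivery could explain a lead. Rapid import could also explain it, so confirm with lysine decarboxylase expression in fresh tissues.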